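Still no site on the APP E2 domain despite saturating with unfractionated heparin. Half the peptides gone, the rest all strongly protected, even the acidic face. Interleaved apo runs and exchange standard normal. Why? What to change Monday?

Saturating is probably the problem, because unfractionated heparin can cluster E2 along its chains. Protection on the acidic face suggests protein packing against protein, which would hide the site. Heparin also stays charged in the quench and captures basic peptides, so saturation can worsen coverage. Your controls argue against an instrument problem.

On Monday, I'd do the following:

- Drop to five E2 molecules per chain, alongside 2:1 and apo. Label for 30 seconds or less, since local protection may show only early. This doesn't suit every protein, so confirm binding in your buffer and compare coverage and envelopes with apo.
- Check the old and new mixtures by light scattering, then spin for ten minutes at 16,000 g. Large particles or lost soluble protein support aggregation.
- Add heparin to apo protein only at the quench. Peptide loss there means the workup also needs attention.
- If no ratio works, switch to a defined hexasaccharide or octasaccharide. Label about 1 µM E2 in 150 mM NaCl with 10, 30 and 100 µM sugar, including it in the D2O, and sample from ten seconds to an hour.
- Quench to about 2 M guanidine hydrochloride at pH 2.5. If basic peptides remain missing, try protamine, treating apo samples identically.

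Look for restored coverage and local protection that appears with the least heparin and strengthens with dose. Heparin can promote E2 dimerization, so check the oligomeric state before calling every protected patch a contact.

If clustering persists and you have no fragments yet, screen lower protein concentrations and 250 to 300 mM salt, confirming that binding survives. If protection stays diffuse, mutate candidate basic residues and compare salt elution from a heparin column.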